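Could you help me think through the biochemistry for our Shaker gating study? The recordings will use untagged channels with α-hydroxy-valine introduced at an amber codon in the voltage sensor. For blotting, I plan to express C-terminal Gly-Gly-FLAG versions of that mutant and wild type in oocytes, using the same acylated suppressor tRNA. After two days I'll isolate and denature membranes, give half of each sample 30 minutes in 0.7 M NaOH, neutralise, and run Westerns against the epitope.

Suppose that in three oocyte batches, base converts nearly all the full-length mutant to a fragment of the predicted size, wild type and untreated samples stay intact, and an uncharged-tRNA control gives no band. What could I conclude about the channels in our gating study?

A backbone ester hydrolyses readily in strong base, while ordinary peptide bonds largely survive this treatment, as your intact wild type confirms. A fragment of the predicted size therefore places a base-labile link at the intended position, within the gel's resolution. The untreated samples show that the chain was intact beforehand, and the blank uncharged-tRNA lane argues against appreciable readthrough or recharging with natural amino acids. Any such product would also resist base, so near-complete cleavage independently limits it to a small fraction.

Could the charged FLAG tag make this protein a poor stand-in for the one you record? To matter here, it would have to change which residue enters at the amber codon, or whether the ester survives. The ribosome passes the voltage sensor well before it makes the C-terminal tag, and a short extension on the cytoplasmic tail has no plausible way to alter that bond's stability. Even if FLAG shifted gating somewhat, you are using the tagged channel only to establish chemistry, and your gating measurements come from untagged channels.

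You can conclude that suppression puts the hydroxy acid at the intended site in nearly all full-length protein, and that the ester persists in oocytes over the expression period. Made with the same tRNA under the same conditions, the untagged mutant channels in your recordings can be taken to carry the intended amide-to-ester substitution.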